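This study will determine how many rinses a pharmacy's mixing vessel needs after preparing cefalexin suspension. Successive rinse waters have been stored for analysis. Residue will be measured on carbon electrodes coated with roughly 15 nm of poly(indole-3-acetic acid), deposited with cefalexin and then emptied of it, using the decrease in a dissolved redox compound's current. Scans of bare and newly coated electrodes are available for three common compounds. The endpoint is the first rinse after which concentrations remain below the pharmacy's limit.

**Probe selection.** Ferricyanide will be the starting probe, although the anionic coating reduces its signal. Binding is detectable only while the emptied film still restricts the probe's reaction. Extraction thins and opens the coating, so ferrocenedimethanol and hexaammineruthenium can go from fully blocked to barely hindered. Choosing either for its large baseline could pass a dirty vessel. The existing scans therefore will not guide selection.

**Preparation.** Imprinted and non-imprinted electrodes will be made identically and treated for 30 minutes in stirred 0.1 M NaOH. Peaks will be recorded before coating, after coating, after extraction (I₀) and after incubation (I).

**Measurement.** Differential pulse voltammetry will run in 10 mM ferricyanide in pH 7.4 phosphate buffer, from +0.55 to −0.30 V versus Ag/AgCl, at 20 mV/s with 100 mV, 50 ms pulses. Between I₀ and I, electrodes will receive a fixed-volume water rinse, a stirred, probe-free incubation to plateau (about 30 minutes) and an identical second rinse.

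**Acceptance.** I₀ must lie substantially above the coated peak and clearly below the bare peak. Full recovery will prompt investigation of film damage or probe suitability. Final conditions will be chosen by S = (I₀ − I)/I₀ and its excess over the control. Because support for the probe ranking is limited, persistent complete blocking will trigger a four-stage comparison of all three probes.

**Calibration.** S will be fitted against log concentration, initially from 10 to 1000 nM, for both film types. Every measurement will use a fresh film. Similar slopes will be reported as evidence that much of the response may be nonspecific. Validation will include blank incubations, spike recovery in rinse water, and responses to cefadroxil, cefaclor and ampicillin.

**Endpoint.** Samples will be diluted into range where necessary. A rinse will count as below the limit only if a spike at that limit is distinguishable from blanks.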